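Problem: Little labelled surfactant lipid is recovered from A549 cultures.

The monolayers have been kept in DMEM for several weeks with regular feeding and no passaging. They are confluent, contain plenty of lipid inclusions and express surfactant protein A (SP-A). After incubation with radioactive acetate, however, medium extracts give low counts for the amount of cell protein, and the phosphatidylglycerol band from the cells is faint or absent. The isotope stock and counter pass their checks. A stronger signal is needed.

Likely cause: The cultures are too old. Secretion per unit protein is greatest about a week after seeding, while phosphatidylglycerol synthesis drops progressively and has almost ceased by day 25. Halted growth, inclusions and returning SP-A do not establish maturity. Aged monolayers store sterol esters and respire poorly, and a third or so of their cells may be dead or dying. Crowding is probably responsible, and feeding does not prevent it.

Remedy: Start again and harvest earlier, which matters more than any other adjustment.

1. Put about 200,000 cells into each 90 mm dish in low-glucose DMEM plus 10% serum. Renew the medium every two to four days.
2. Change to serum-free medium with 0.5 µCi/mL carbon-14 acetate on day 5, and take both medium and cells on day 7. When phosphatidylglycerol is the priority, consider labelling on day 2 for collection on day 4.
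3. Extract the medium and count its lipids. Resolve the cell lipids by thin-layer chromatography, and assay cell protein.
4. Calculate secretion as (lipid counts per mL × mL of medium) ÷ cell protein. Confirm that the pattern holds per cell.
5. Read total incorporation alongside percentages, since phosphatidylcholine can take a growing share of a shrinking total.
6. Test an unlabelled parallel well with annexin V and propidium iodide. Membrane lipid from dying cells can pass for secretion.

Do not expect Ham's F-12 to rescue the assay, as it tends to lower early secretion without preserving phosphatidylglycerol synthesis.

If the signal stays weak: Run harvests on days 4, 7 and 10. The precise optimum rests on limited evidence, and heavier seeding probably hastens the decline. This schedule concerns output per unit biomass, and a 48-hour label reflects turnover. It does not exclude later lamellar body formation and may not apply to primary cells, air–liquid interfaces or three-dimensional cultures.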